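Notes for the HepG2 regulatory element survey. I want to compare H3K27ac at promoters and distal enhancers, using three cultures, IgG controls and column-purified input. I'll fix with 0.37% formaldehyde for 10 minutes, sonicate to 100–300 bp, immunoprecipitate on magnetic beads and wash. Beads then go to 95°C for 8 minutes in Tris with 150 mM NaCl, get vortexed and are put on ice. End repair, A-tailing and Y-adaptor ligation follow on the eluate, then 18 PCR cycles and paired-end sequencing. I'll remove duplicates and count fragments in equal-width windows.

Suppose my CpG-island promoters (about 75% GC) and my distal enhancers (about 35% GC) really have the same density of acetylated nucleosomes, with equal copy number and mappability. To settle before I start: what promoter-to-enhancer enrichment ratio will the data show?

Equal acetylation should give a ratio near 1, give or take some PCR bias. However, I am heating the DNA before a ligation that needs double-stranded ends, so any fragment that melts and stays melted will be lost.

In 150 mM NaCl, a 200 bp fragment melts at roughly 80°C if it is 35% GC, and roughly 95°C if it is 75% GC. Enhancer fragments will therefore separate almost completely, and dilute genomic strands will hardly reanneal on ice. Many promoter fragments will stay at least partly paired and zip back up. Sparse cross-links are unlikely to rescue the enhancers.

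The column-purified input skips this heating, so it cannot correct the loss. IgG will be too sparse to correct it reliably, duplicate removal cannot restore missing molecules, and all three cultures will share the bias.

The ratio will be well above 1, plausibly severalfold or more, though I cannot predict the exact value. I'll instead reverse cross-links at 65°C with proteinase K and column-purify ChIP and input alike before ligation.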